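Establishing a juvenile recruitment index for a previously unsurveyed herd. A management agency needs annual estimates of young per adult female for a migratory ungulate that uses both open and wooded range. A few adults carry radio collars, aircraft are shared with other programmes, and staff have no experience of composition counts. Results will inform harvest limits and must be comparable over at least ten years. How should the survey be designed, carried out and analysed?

Use an annual late-winter helicopter composition survey, reporting young per 100 adult females. By then most first-year mortality has occurred, young are still recognisable, and any snow or leaf fall improves visibility.

1. Fix a two- to three-week window before spring migration and book aircraft early, allowing perhaps three flying days plus weather days. Treat the first year as a pilot.

2. Train staff on reference photographs until agreement with an expert exceeds about 90%, and borrow an experienced observer for the first two seasons. Use simple classes: young, female, male and unknown. Pool yearlings with adults, since they are hard to separate consistently.

3. Locate the collars just beforehand to define the range, then stratify by cover and expected density. Sample collared groups and randomly selected blocks, including woodland, because a few collars will not represent the herd.

4. Aim initially for 300 to 500 females in at least 30 to 50 groups, adjusting after the pilot to achieve a CV of 10 to 15%.

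5. Record date, location, cover, size and composition for every group, along with observers and conditions. Keep passes brief, and photograph large groups throughout, since young are unevenly distributed.

6. Divide total young by total females, weighting strata by estimated female abundance. Bootstrap blocks or groups for confidence intervals, because individuals are not independent. Check whether collar-located groups differ from the rest.

7. Freeze the protocol, archive raw data and flight tracks, and overlap old and new observers or methods whenever they change.

If aircraft access is unreliable, ground classification at migration bottlenecks is a good alternative, provided it spans the whole passage. Autumn flights are better if the herd winters in dense cover, but miss winter deaths, so choose one season and keep it.

Don't assume a delayed autumn count is conservative. In herding species the observed ratio can rise even while young are dying, possibly because mothers join visible groups later than other females. If dates are likely to slip, fly early and late in a few autumns to estimate the effect, then adjust to a common date and carry that uncertainty into comparisons between years.

Base harvest decisions on a three-year average with thresholds agreed beforehand. The ratio alone cannot establish population growth, so build towards 30 or more collared females for survival and estimate abundance every three to five years.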